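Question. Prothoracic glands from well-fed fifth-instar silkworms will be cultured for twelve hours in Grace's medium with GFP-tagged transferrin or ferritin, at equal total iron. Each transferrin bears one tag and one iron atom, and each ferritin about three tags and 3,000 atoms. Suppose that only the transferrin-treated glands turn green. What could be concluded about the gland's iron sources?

Model answer. The design compares two vehicles by their labels, although the question concerns their cargo. Wherever cargo per label differs greatly, equal deliveries give unequal signals, and the more capacious vehicle can seem idle. Here the same amount of iron brings a thousand times less GFP by ferritin than by transferrin. The result would show that transferrin associates with the gland, but excluding ferritin could mean discarding a major source.

In Drosophila, tagged ferritin can escape detection in a gland that apparently uses ferritin iron, possibly through this dilution or because GFP obstructs receptor binding. The same should be suspected in silkworms, and checked by asking whether untagged ferritin relieves iron starvation.

Deplete glands of iron, confirm that they still take up an endocytic tracer, and validate a starvation marker, such as the heme-synthesis transcript Alas. Then compare loaded ferritin with iron-free ferritin, heat-denatured ferritin, free iron and medium alone, all without transferrin. If ferritin can supply the gland, the intact loaded protein should correct the marker better than iron-free ferritin or medium, whether or not its tagged form is ever visible; if denatured ferritin or free iron does as well, leakage from the cages must still be excluded.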